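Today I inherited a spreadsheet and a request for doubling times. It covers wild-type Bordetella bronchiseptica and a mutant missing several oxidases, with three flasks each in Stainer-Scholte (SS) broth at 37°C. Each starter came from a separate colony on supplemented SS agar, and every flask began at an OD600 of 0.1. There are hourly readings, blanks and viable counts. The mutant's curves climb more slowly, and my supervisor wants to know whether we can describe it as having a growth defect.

Choosing the exponential stretch of each curve will matter most, because including lag or plateau points would inflate the doubling time. I will subtract the blanks, correct for any dilutions, plot ln(OD600) against hours and mark the straight region, applying one rule to all six flasks.

Could the difference come from how the cultures were started? I remember that the strain with only the Cta1 oxidase fails in SS broth when lifted directly from Bordet-Gengou blood agar, and that growing it on solid SS first removes the problem. Had these cells come straight off blood plates, I would want that tested. But both strains were picked from SS agar and then grown as liquid starters. They entered the flasks with matched histories and no change of medium. There is no reason to add a passage or repeat the run, and I can analyze the data as they stand.

For each flask, I will fit a line through the marked region, using only readings within the spectrophotometer's linear range. Its slope is the growth rate, μ, and the doubling time is ln(2)/μ. I will look at the residuals, since a bend would mean that my window is too wide.

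That gives me three independent estimates per strain. I will show them all with their mean and standard deviation, then calculate the difference in growth rate with a Welch 95% confidence interval. The flasks are my replicates, however many readings each contributed.

After that, I will check that viable counts also rise more slowly in the mutant over the same hours, because cell size and clumping can affect turbidity. Any decline after about 30 hours belongs in a separate description of survival.

If the interval excludes zero and the counts agree, I will tell my supervisor that the mutant has a growth defect in SS broth under these conditions, and give its size as the ratio of doubling times.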